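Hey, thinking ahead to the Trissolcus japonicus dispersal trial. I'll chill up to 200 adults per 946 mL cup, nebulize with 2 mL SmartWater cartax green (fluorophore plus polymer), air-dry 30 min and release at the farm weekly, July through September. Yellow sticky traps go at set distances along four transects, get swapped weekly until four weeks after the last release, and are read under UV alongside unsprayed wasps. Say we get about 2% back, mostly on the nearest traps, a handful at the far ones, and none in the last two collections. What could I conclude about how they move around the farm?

I'd first ask whether the mark lasts, since mark-recapture assumes that it does. Loose dust can be groomed off a small, smooth wasp, but this fluorophore dries within a polymer, and a remaining speck can be recognised under magnification and UV. Fading would have to erase nearly every trace to explain the empty collections. Those cover roughly the third and fourth weeks after the final release, when death, emigration and already low recapture readily explain zeros.

I also wonder about wetting, because a wasp under 2 mm tolerates droplets less well than a larger insect. Still, fine mist followed by drying seems unlikely to ground most of them, and counting those left in the cups would expose serious harm.

Then there is geometry. Distant traps cover less of their surrounding circle, so catches fall with distance even if wasps keep travelling. That limits what I can say about the uncaught 98%.

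I'd conclude that released wasps were concentrated near the release point, that some reached at least the farthest positive traps, and that catchable numbers dwindled within about two weeks of the last release. Roughly 2% recovery is unsurprising. I couldn't infer maximum range, failure to establish (offspring are unmarked) or travel speed (weekly cohorts share one colour).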